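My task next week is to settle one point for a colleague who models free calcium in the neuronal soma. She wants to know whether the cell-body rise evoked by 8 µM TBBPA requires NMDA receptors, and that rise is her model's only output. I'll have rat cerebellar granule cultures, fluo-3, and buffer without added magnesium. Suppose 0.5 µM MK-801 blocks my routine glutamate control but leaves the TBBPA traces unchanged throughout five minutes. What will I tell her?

I need to match the measurement to her claim. At this concentration in these cells, TBBPA drives NMDA receptor-dependent influx that doesn't show up as MK-801 sensitivity in the soma. That would matter if she wanted to account for all the calcium entering, or to dismiss the receptors as a cause of toxicity.

But her only output is somatic free calcium, which is just what my cell-body recordings follow. Imaging is sufficient, and a tracer experiment wouldn't change her answer.

I'll do the ordinary comparison, then. I'll pretreat for five minutes with MK-801 or vehicle, add TBBPA, and express each cell's fluorescence as a percentage of its starting value. I'll compare the groups at one minute and again at five, so that a late effect would count. The glutamate control already tells me whether the blocker is working.

If the traces match as supposed, I'll send her the plots and tell her that the somatic free calcium rise at 8 µM TBBPA does not require NMDA receptors under these conditions.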